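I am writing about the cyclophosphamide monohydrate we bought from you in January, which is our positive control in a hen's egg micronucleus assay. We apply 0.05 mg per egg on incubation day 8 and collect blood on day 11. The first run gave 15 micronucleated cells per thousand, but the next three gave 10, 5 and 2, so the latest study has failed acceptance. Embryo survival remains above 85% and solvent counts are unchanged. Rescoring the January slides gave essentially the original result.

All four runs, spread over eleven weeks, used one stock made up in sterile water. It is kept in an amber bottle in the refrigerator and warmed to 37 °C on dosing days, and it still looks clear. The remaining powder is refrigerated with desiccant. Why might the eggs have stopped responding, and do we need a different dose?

The most likely cause is that your stock solution has degraded, so please keep the dose at 0.05 mg per egg and prepare it fresh. Cyclophosphamide hydrolyses in water, slowly in the refrigerator and much faster when warmed. Amber glass does not prevent this, and the solution can remain clear. Your steady decline fits that explanation, while the rescoring and unchanged solvent counts argue against a problem with scoring or the eggs.

The refrigerated powder should still be usable if it is within date. Let the container reach room temperature before opening, and dissolve a portion in sterile water on the dosing day, using your usual cytotoxic precautions. For example, 10 mg in 20 mL gives 0.05 mg per 100 µL, or use 60 mL for a 300 µL application. Warm only what you need, briefly, and discard leftovers as cytotoxic waste.

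Before repeating the failed study, compare fresh solution, old stock and solvent in six scorable eggs each. A return to around your January count with fresh solution alone would confirm the cause. It is also worth checking the third run against your historical positive control range.

If fresh solution also responds weakly, check delivery onto the inner shell membrane, test another lot alongside it, and send us your lot number and results so we can investigate.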